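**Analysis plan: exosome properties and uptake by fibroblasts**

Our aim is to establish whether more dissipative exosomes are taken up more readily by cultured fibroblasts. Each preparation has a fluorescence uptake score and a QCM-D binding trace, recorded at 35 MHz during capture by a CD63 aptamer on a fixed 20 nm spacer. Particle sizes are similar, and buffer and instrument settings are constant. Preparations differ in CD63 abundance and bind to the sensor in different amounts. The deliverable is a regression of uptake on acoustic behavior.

The predictor will be ln a, from ΔD = a|Δf|^0.85. After zeroing at capture onset, we will average ln ΔD − 0.85 ln |Δf| over binned binding points that exceed noise. Free log–log slopes must support this common exponent; if they differ, we will substitute ΔD at equal |Δf|.

Neither ΔD/|Δf| nor its extrapolated intercept will enter the regression. For tethered particles, the ratio falls about 10% whenever binding doubles and has no attainable dilute limit. Either measure could therefore make an association with CD63 abundance look like an effect of mechanics.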